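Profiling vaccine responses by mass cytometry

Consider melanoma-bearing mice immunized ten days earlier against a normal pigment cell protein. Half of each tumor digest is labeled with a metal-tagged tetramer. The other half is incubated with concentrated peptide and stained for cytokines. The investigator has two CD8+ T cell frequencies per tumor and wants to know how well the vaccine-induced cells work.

Report the two frequencies separately, without dividing IFN-γ producers by tetramer binders to obtain a "functional fraction." Whatever the tag, tetramers need adequate receptor density and affinity, which recently primed, self-reactive cells in tumors may lack. Concentrated peptide can still trigger them, so impaired producers can outnumber binders. Measure impairment against spleen through peptide sensitivity, IFN-γ signal per positive cell, TNF-α coproduction, and CD107a exposure. Evidence for this undercount is narrow, so check whether your tetramer-to-IFN-γ ratio falls below one in tumors while staying near one in blood.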